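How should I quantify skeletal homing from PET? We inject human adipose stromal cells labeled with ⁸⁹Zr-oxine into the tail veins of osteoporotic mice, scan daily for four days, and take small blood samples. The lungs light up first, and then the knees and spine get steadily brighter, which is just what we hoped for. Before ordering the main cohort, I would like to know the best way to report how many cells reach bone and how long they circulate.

The steady brightening of knees and spine is what catches my eye. Dying cells release zirconium, which circulates and deposits exactly there, so you could get these images with hardly any homing. Killed-cell and free-isotope controls would expose the problem but leave it in your measurements. You need to get the released metal excreted.

1. Use deferoxamine at 50 mg/kg intramuscularly, because it is poorly absorbed orally. Deferiprone clears zirconium less well, although it is the better choice for ⁶⁸Ga, at 26 mg/kg by gavage.
2. Start 30 minutes before the cells and continue three times daily until the final scan. This schedule matters most, since leakage continues and deposited zirconium is hard to retrieve. Alternate legs, and add the injections to your animal approval.
3. Give another group labeled cells without chelator. The gap estimates removable background and should open after the first few hours. Lung curves should agree, while spleen may read somewhat lower with treatment.
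4. Check that live cells hold their label equally in deferoxamine and buffer, with detergent-lysed cells as a release control. They appear to, but test beyond 30 minutes.
5. Inject free ⁸⁹Zr with and without chelator to see how much background remains.
6. Run human-specific qPCR on blood, using %ID/g (percent injected dose per gram) = 100 × cells per gram ÷ cells injected. The ratio of areas under the radioactivity and qPCR curves should approach one. Correlation can look excellent despite a severalfold error.
7. Count marrow and bone separately at necropsy. Real homing should survive chelation.

Report the chelated values, remembering that engulfed debris can still carry label. The evidence is limited to small, short mouse experiments with qPCR checks only in blood, so pilot tolerability. Reconsider if your mice have impaired kidneys or if iron depletion could alter their bone biology.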